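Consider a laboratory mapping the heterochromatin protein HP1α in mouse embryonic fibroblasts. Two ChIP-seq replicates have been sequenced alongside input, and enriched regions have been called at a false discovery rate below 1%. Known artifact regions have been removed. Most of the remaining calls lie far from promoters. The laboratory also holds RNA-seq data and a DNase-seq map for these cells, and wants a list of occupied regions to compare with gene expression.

When a factor binds accessible DNA, a quarter or more of its significant peaks can fall outside open chromatin. Such peaks are mostly distal and tend to fail validation, so one keeps only those overlapping DNase-sensitive regions from the same or a closely related cell type. HP1α, however, occupies compact chromatin. Inaccessibility casts no doubt on its peaks, and that filter would discard real binding. Proceed in the ordinary way: retain the regions supported by both replicates, confirm a sample by ChIP-qPCR, and compare the list with expression.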